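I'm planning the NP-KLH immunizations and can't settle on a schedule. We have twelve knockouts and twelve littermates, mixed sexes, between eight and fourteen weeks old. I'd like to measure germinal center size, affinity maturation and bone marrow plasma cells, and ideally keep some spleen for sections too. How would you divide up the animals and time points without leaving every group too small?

I'd use two terminal time points, day 14 and day 35, with six knockouts and six littermates at each. A third would leave four per group, which is too few given how much germinal centers vary. Even six will only reliably reveal large effects.

Give everyone 100 µg NP-KLH in alum intraperitoneally, without a boost. Assign sex-matched littermate pairs where possible, and spread ages and sexes evenly across the two harvests. You won't have the power to analyze the sexes separately. If you need to stagger the work, put both genotypes in every batch.

Day 14 is your main germinal center measurement. Weigh each spleen, freeze a third in OCT for sections, and weigh the remainder before processing so you can calculate total cell numbers. Stain for B220, Fas, GL7, CD38, IgG1 and NP binding, adding CXCR5 and PD-1 in a T cell panel. Taking the same region of every spleen gives you comparable histology without extra animals.

On day 35, collect marrow from both femurs and tibias for NP-specific IgG1 ELISpots, starting around a million cells per well with threefold dilutions. These cells are rare enough that ELISpot is more dependable than flow. Process the spleens as before to see whether germinal centers persist.

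Serum gives you the affinity time course. Bleed everyone beforehand and at harvest, and the late cohort on days 7, 14, 21 and 28. Compare IgG1 binding to sparsely and densely conjugated NP-BSA, roughly NP2 and NP25, running each mouse's samples on the same plate. The same coatings work for the ELISpots.

If you expect a defect in germinal center initiation, move the first harvest to day 8 to 10. Otherwise, keep day 14 and freeze some sorted NP-binding germinal center cells, so you can check VH186.2 for W33L later if serum affinity differs.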